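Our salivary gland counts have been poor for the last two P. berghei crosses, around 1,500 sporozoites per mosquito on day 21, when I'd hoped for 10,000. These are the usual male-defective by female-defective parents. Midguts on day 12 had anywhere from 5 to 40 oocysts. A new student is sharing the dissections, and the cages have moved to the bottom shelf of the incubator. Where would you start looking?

I'd start with the dissections, and put a temperature logger on the bottom shelf today. Your oocyst counts are modest, so 10,000 may be optimistic, but I'd expect several thousand.

1. Glands may be getting lost or incompletely disrupted. Each dissect 15 to 20 mosquitoes from one cage, with one person grinding and counting both tubes. If yours are much higher, check that the student recovers all six lobes. Collect into 50 to 100 µl on ice, and check the haemocytometer arithmetic too.
2. The shelf may be at the wrong temperature. You want a steady 19 to 21°C and 70 to 80% humidity. Log both shelves for 48 hours and move the cages back meanwhile. If you both get low counts and the guts hold small or unsporulated oocysts, try again on days 24 to 26.
3. The average infection may be lighter than that range suggests. Score 20 guts, including negatives. If most have under ten oocysts, check exflagellation and the parental ratio before feeding, and remove unfed females.

Keep the midguts from that comparison and count their sporozoites as well. Plenty there with empty glands points to delay or failed invasion, while few suggests poor production. If it's still unclear, feed wild type alongside the next cross and split both between shelves. Only the cross failing would implicate the parents. In that case, if your male-defective line is a map2 knockout, try a hap2 knockout instead, since losing map2 may also impair sporozoite development.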